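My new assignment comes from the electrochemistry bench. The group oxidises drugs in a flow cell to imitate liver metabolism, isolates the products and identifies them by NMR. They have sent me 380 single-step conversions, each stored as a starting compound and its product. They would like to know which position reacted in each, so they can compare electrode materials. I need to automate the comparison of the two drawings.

An electrode has replaced the enzyme, but my files still omit whatever donated the new atoms. If water supplied an oxygen, the software never sees that water. RXNMapper could move a ketone oxygen to the newly oxidised carbon, and I would report two reacting regions where there was one.

I will therefore align by maximum common substructure, which can leave the incoming oxygen unmatched. For simple additions, I will mark the atom that acquires a neighbour, along with its symmetry equivalents. On metabolic pairs, RXNMapper's exact agreement can be around twenty points lower, probably for this reason. LocalMapper holds up about as well as substructure matching, so it can be my second opinion.

That ranking has a slim basis, and I should confirm it for flow-cell products. I will assign a random subset by hand and count separately how often each program is exactly right, partly right or only finds a neighbour. Wherever it is partly right, I will trace whether an old atom ended up in a new group.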